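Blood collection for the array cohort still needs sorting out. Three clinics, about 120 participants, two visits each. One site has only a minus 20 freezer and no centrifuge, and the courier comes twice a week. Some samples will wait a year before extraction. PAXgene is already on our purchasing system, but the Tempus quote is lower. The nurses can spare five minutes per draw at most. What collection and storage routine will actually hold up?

I would use PAXgene at all three clinics and freeze the tubes on site. It needs no centrifuge until extraction, fits easily into five minutes, and keeps RNA stable for years at minus 20.

Draw two 2.5 ml tubes per visit so you have a backup. Use a butterfly set with the tube upright below the arm, and take them last, or after a discard tube if nothing else is being drawn. Let them fill completely and invert ten times immediately. Keep each participant's visits at a similar time of day.

Leave the tubes upright at room temperature for at least two hours. Up to 72 is allowed, but a shared routine such as freezing the next morning limits site differences. Freeze at minus 20 in wire racks, since polystyrene trays can crack the tubes, and use a logged freezer without automatic defrost. Ship on dry ice and store centrally at minus 80.

Before extraction, thaw for two hours at room temperature. Process both visits from each participant together, with clinics mixed across batches.

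Tempus is the better choice if the courier cannot carry dry ice, as it tolerates five days at room temperature, but it needs ten seconds of vigorous shaking immediately. Compare prices including extraction kits, and never mix systems, because their profiles differ. Before recruiting, send a few volunteer tubes through the least equipped site.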